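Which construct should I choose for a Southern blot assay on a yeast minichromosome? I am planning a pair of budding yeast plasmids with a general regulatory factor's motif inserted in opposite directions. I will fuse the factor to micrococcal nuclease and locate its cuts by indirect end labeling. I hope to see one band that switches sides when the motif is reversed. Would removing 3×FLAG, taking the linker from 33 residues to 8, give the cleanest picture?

Stay with the 33-residue linker. In genome-wide cleavage maps of these factors, the eight-residue version does not narrow the cuts or reduce two cut flanks to one. It gives essentially the same result or, for some fusions, no cleavage. Your blot depends on the same reaction, so you could lose the band you want.

Permeabilize the cells and digest at 30°C with 2 mM calcium. Start at about 30 seconds, with neighboring time points to check detection on your blot, and include a free nuclear nuclease strain. Choose a restriction fragment and gel that can resolve the two flanks. Bands that appear only late, away from good motifs, need other evidence before you call them binding sites.

A factor-dependent cut on one side that follows the motif's reversal supports oriented binding. Cuts on both sides do not argue against it. Your next attempt in that event should be a tag at the opposite terminus, particularly if it lies closer to DNA, although success is not assured.

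For now, leave FLAG in and test both plasmids with the long-linker fusion.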